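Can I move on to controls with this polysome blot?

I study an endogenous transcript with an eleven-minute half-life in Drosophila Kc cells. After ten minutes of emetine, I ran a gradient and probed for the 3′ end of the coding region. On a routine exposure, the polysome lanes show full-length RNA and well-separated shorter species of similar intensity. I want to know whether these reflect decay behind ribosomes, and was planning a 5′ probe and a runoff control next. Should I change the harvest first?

Keep your harvest as it is and run the controls.

A change is useful when continuing transcription supplies so much full-length mRNA that fragments barely appear, even on long exposures. The remedy then is about one half-life of actinomycin D before emetine, which trades total signal for a higher proportion of fragments. Your shorter species are already about as strong as the intact band on an ordinary exposure. Nothing is masking them, and a shutoff would cost signal and introduce another drug.

Reprobe for the 5′ part of the coding region. If decay runs 5′ to 3′, that probe should detect the full-length band and miss the shorter species. Then treat a parallel culture with harringtonine at 2 µg/mL for five minutes in place of emetine. A shift to lighter fractions would indicate that sedimentation reflects active translation.

As with any endogenous gene, check that the shorter RNAs are not alternative isoforms. If those checks hold, you have good support for decay behind ribosomes.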